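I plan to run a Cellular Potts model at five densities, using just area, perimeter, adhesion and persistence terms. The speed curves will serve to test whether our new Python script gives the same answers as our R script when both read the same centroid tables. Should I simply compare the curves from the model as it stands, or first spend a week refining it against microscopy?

Your model propels objects that nothing holds in one piece, and such objects can get past obstacles by coming apart. Potts cells can fragment and slip through their neighbours, which is probably why some models speed up with crowding. If you were explaining migration, you would need to count fragments and rerun with connectivity enforced.

That may well happen in your runs, but both scripts will read identical coordinates. An inflated displacement is equally inflated for each, so any disagreement must come from the scripts themselves.

Use the model as it stands. Give both scripts the same sampling interval and equilibration cutoff, compare their speeds at all five densities, and trace any difference larger than rounding error.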